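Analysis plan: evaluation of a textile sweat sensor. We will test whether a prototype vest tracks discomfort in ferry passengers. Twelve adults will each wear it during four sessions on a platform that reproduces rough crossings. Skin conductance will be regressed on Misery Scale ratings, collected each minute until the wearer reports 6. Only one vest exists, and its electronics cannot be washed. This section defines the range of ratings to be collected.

Collection will end at the first rating of 4 or above, with wearers volunteering changes as they occur. Continuing to 6 would endanger the vest, because vomiting can arrive within half a minute of mild nausea, however stable the preceding scores. With repeated exposure, something like one wearer in four might retch or vomit.

That proportion is tentative and may differ for ship motion, and stopping earlier has not been shown to prevent it. We will first trial the rule without the vest, watching through recovery, and then use a waterproof bib.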